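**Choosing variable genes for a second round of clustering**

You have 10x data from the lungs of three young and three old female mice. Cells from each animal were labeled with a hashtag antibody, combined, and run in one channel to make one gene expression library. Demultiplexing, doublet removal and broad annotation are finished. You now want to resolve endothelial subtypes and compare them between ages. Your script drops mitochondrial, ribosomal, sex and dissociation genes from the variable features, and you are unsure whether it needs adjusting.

**Diagnosis:** The script suits this design. A longer list matters when conditions are prepared as separate libraries. In mouse data, the protein-coding genes Cmss1 and Cdk8 can be elevated throughout one library and pull its cells into their own subclusters. In that case, you would exclude them along with Gm42418 and Malat1, and search for other genes that shift the same way between libraries in unrelated cell types.

Your six animals share one channel and one expression library. A difference between library preparations therefore cannot separate old cells from young ones, and there is no second library to screen against.

**Action:** Subset the endothelial cells, find variable features again, and remove the genes on your existing list while keeping their counts. Scale, run PCA and cluster. Identify arterial, venous, capillary and lymphatic populations from their markers. Then use the hashtags to calculate subtype proportions for each mouse, and compare ages with the animal as the replicate. Confirm that any age-associated cluster draws cells from several mice.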